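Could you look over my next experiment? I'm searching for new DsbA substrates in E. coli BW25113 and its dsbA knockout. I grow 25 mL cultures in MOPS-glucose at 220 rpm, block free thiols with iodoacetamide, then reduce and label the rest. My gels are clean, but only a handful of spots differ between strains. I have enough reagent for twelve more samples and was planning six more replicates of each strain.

Spend those samples on three replicates of four cultures: both strains shaken, and both in 15 mL screw-cap tubes sealed with no headspace. At 220 rpm, some substrates become oxidized without DsbA well within one generation. Further shaken replicates would only measure their tiny differences more precisely.

Seed the tubes lightly and stand them at 37 °C. Try OD600 0.01–0.02, though that starting density is untested. Read growth from extra tubes so that your samples stay closed until OD600 0.4, or earlier if growth is flattening. Then move 1.8 mL straight into 200 µL of ice-cold 100% (w/v) TCA, and allow at least 20 minutes on ice before your usual labeling.

Scale label and stain to cytoplasmic spots such as EF-Tu and GroEL. For each growth condition, pursue envelope proteins whose label per protein is consistently at least 1.5-fold higher in BW25113.

The oxygen effect has had little replication, so let OmpA tell you whether it worked. Its label should drop much further in the sealed knockout than in the shaken one. Describe any tube-only hits as DsbA-dependent under oxygen limitation.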